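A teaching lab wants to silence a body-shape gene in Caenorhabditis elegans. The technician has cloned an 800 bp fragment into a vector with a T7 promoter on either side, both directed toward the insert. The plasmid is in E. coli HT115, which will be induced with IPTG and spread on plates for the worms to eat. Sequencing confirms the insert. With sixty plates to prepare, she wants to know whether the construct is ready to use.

**1. When does this promoter arrangement cost a large share of the yield?**

It does so during in vitro transcription, probably because polymerases approaching from opposite ends interfere. In that setting, outward-facing promoters with a target copy each give several times more dsRNA. Adding terminators and trimming with RNase T1 also reduces apparent multimers.

**2. Which fact decides the present case?**

The RNA will be made inside E. coli, where the in vitro penalty does not carry over to long targets. At about 400 bp and above, inward-facing promoters do somewhat better, by up to about twofold. The outward layout gains an advantage in cells only for very short targets, around 120 bp. Her 800 bp insert is well beyond that, although these size boundaries rest on few targets.

**3. What should the technician do?**

She should keep the construct, grow the bacteria under selection, induce them and seed the plates as usual. Scoring a few plates against an empty-vector control will confirm silencing before class. Rebuilding would add cloning work and could lower the yield.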